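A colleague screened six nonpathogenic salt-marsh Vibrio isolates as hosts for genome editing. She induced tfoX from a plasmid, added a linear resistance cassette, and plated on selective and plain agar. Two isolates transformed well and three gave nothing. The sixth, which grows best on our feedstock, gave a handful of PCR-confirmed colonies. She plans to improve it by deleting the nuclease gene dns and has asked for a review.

Colonies in this assay arise when cells take up and integrate DNA, which requires two regulators. TfoX bypasses chitin sensing, but comEA, comEC and comM also need QstR, whose expression often depends on quorum sensing. An isolate short of QstR can look more than 100-fold worse than it could be, and protecting the donor DNA would leave that shortage in place.

**She should test tfoX and qstR together before deleting dns.** It takes only a plasmid swap.

1. Put qstR downstream of tfoX in the same inducible operon. Genes from another Vibrio can work, but qstR alone does little.
2. Compare empty vector, tfoX and tfoX-qstR in all six isolates, with the good transformers as controls. Give each 300 ng of donor with strain-matched 3 kb arms.
3. Divide resistant colonies by viable cells and compare replicates on a log scale. Report zeros as below one divided by the viable cells screened.
4. Look for a large gain in the sixth isolate, which would suggest limiting QstR. Expect little change in the good transformers, and be prepared for the negatives to stay negative.
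5. If it remains weak, test a LuxR-responsive fluorescent reporter in dense culture. A low signal justifies trying a luxO deletion, then rechecking growth and production. With a normal signal, skip that deletion.
6. For remaining failures, measure competence transcripts with and without induction, since gene presence predicts poorly. Broad failure to induce favors another host. Normal induction is the cue to examine Dns.

Before any multiplex editing, she should also measure co-transformation of an unselected edit under the best condition.

Evidence for either rescue is thin, and neither has been compared with dns deletion. Her own side-by-side plates will show whether this isolate benefits.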